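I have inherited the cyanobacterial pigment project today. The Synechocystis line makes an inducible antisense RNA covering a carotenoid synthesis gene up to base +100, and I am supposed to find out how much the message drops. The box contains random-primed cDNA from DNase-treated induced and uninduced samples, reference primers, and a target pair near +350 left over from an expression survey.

The leftover pair alone could mislead me, because RNA may vanish at the pairing site while its tail lingers. Two primers within that site would count the antisense too. I need to bridge the boundary, so I'll order a forward primer near +20 and a reverse near +180, which the antisense and its plasmid lack. That will be my main readout, normalized to the reference and compared with uninduced cells. Support for such local loss is thin and inconsistent, so I'll run +350 alongside and see whether the positions disagree in Synechocystis.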